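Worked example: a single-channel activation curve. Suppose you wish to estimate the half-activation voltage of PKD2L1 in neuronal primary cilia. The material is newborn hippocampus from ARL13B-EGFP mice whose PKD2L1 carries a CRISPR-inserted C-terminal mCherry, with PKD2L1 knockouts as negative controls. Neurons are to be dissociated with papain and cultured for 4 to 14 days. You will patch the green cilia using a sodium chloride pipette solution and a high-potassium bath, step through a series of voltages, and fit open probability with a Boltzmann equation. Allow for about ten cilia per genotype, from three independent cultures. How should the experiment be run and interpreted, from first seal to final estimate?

The midpoint of the Boltzmann fit should estimate the channel's half-activation voltage in the cilium. Form a gigaohm seal on a green cilium and remain in the on-cilium configuration. The high-potassium bath brings the resting potential near zero, so the patch voltage is approximately the negative of the pipette voltage. Apply repeated steps, extending far enough positive to approach a plateau in opening, and subtract leak and capacitive currents. Large-conductance openings present in tagged cilia and absent from knockouts identify PKD2L1.

Idealize the records, estimate channel number from the maximum simultaneous openings at strongly activating voltages, and calculate open probability per channel. Fit each cilium with Po = Pmax/[1 + exp((V½ − V)/k)], where k is the slope factor.

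Could mCherry shift that curve? It would have to disturb the voltage sensor, the pore or their regulation. The sensor and pore lie in the membrane, whereas the tag sits at the far end of a long cytoplasmic tail, where fusions are commonly tolerated. The knock-in also keeps expression under the native promoter. A small shift is possible, but nothing here suggests one large enough to undermine the estimate.

The straightforward reading holds. Report the mean V½ and slope with confidence intervals, accounting for the three cultures, as the activation parameters of ciliary PKD2L1-mCherry and a reasonable estimate for the native channel under these ionic conditions.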